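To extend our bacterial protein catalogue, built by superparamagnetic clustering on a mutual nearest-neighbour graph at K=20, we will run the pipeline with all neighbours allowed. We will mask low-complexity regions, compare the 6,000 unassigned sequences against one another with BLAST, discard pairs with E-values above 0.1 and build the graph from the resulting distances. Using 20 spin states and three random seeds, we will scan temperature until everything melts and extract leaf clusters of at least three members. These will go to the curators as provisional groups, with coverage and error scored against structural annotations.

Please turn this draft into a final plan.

Allowing all neighbours sounds more drastic than it is here. The E-value cutoff removes most possible pairs, so the graph should stay sparse, and dropping the mutual K=20 rule mainly restores links that were crowded out. Promiscuous domains could bridge unrelated families, but a few bridges should break at lower temperatures than densely connected cores, and you are extracting leaves. Masking deals with much of the attraction between compositionally biased sequences.

The new run also departs from the catalogue in more than its neighbour rule. These sequences are the leftovers, probably richer in fragments and remote homologues, and searching only 6,000 of them gives the same alignment a smaller E-value than a larger database would. Some groups might therefore appear even at K=20, simply because their former competitors are gone. That would matter if you were claiming that all neighbours is the better setting, and would call for a matched run. Your aim is to find additional groups, and a sound group is useful whichever change revealed it.

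Chance matches seem to me the most plausible source of error. A cutoff of 0.1 could admit several hundred across the search, and some may form isolated triplets. Agreement between seeds would not expose them, since every seed sees the same graph. However, such weak links should melt early, and a stricter cutoff would sacrifice the remote relationships you are looking for. Structural annotations provide an independent measure of error, albeit only for the annotated fraction, and curators stand between a doubtful triplet and the catalogue. I think that is adequate for provisional groups.

I would adopt the draft as the final plan. Mask, run BLAST with the 0.1 cutoff, keep all surviving neighbours, and scan to complete melting with 20 spin states and three seeds. Then send leaves of at least three members to the curators with their coverage and error scores.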